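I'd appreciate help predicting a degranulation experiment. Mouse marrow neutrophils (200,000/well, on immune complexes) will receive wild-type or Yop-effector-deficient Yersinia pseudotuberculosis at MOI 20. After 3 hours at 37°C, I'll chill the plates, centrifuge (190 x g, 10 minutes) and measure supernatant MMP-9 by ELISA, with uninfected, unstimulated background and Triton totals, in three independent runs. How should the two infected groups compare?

MMP-9 is stored ready-made in neutrophil gelatinase granules, so the ELISA will count enzyme from a ruptured cell just as it counts secreted enzyme. To overturn your comparison, though, lysis would have to empty a substantial share of the cells, mainly in one infected group.

That is unlikely here. Marrow neutrophils generally remain largely intact over three hours, and they are much less susceptible than macrophages to rapid YopJ-driven killing. Chilling and spinning at 190 x g are gentle, and any handling damage is shared with your background wells. Gelatinase granules are also readily mobilized, so secretion on immune complexes should comfortably outweigh leakage from a small minority of dead cells.

The difference will therefore come mainly from signalling. Immune complexes engage Fcγ receptors, driving the tyrosine phosphorylation, calcium flux and actin remodelling that support granule release. Wild-type Yersinia injects YopH, which dephosphorylates proteins in that pathway, and YopE, which switches off Rho-family GTPases. At MOI 20, most neutrophils should encounter bacteria. The effector-deficient strain leaves these pathways working and adds a bacterial stimulus of its own.

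Expect clearly less supernatant MMP-9 with wild type than with the mutant. Wild-type wells may still sit above unstimulated background, because some release can precede effector delivery. Express each group as background-subtracted percent of the Triton total, pair them within each run, and read the gap as Yop-dependent inhibition of degranulation.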